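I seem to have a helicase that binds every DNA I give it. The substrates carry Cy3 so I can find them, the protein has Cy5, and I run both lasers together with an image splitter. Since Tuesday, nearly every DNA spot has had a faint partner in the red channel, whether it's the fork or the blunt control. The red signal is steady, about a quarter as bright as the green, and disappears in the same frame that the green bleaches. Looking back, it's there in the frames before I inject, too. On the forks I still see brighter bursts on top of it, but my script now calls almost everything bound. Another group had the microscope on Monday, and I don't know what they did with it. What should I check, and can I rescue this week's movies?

Your faint partner is almost certainly Cy3 leaking into the red channel, since it precedes the protein and vanishes when Cy3 bleaches. The brighter bursts on the forks are probably real binding, and the movies should be recoverable.

Most likely, Monday's group removed or swapped the splitter's red emission filter. Failing that, suspect a different or badly seated dichroic. Ask them, and compare the fitted parts with your usual set, typically a dichroic near 640 nm and a bandpass covering roughly 660 to 720 nm. Before touching anything, record a DNA-only sample and registration beads at this week's settings. Then restore the optics, redo the registration, and check that the leakage matches last week's.

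To rescue the movies, subtract the local background in both channels and take the median red-to-green ratio from the frames before injection, which should be about 0.25. For every spot and frame, subtract that fraction of the green intensity from the red. Working frame by frame matters because Cy3 can brighten when a protein binds nearby.

Rerun your script with a threshold three to four standard deviations above the corrected preinjection baseline, requiring at least two consecutive frames. The blunt control should return to its usual level. Leakage adds noise that subtraction cannot remove, so check that you still detect brief, dim events before pooling with older data.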